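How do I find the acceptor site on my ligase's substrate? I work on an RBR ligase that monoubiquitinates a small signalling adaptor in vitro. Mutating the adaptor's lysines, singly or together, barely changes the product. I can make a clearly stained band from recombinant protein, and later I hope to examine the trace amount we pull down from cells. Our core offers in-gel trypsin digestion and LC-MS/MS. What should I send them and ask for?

Send two known conjugates through the same workflow as your adaptor, with no DTT or mercaptoethanol at any stage. A charged wild-type E2 supplies a thioester, and its active-site cysteine-to-serine mutant supplies an oxyester. Your mutants hint at such a linkage, which the core's default reduction and lysine search could miss. Both kinds can come through boiling, a gel and trypsin in identifiable amounts if you start with plenty. That has little published support, which is why you should check it yourself.

To make the pair, incubate each E2 with E1, ubiquitin and magnesium ATP at 37 °C and pH 7.5 for 30 minutes. Duplicate every reaction, including the adaptor's, without ATP.

Load boiled and unboiled portions, since 10 minutes at 95 °C can detach serine-linked ubiquitin and experience varies between labs. For your eventual pull-down, simply denature in SDS at room temperature.

Have the core excise the Coomassie bands and skip iodoacetamide, as its double adduct is indistinguishable from diglycine by mass. They should use overnight trypsin in 50 mM ammonium bicarbonate, followed by extraction in 50% acetonitrile and 5% formic acid.

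Request a variable 114.0429 Da search covering serine, threonine, cysteine and lysine. A peptide of unmodified mass M appears at m/z = (M + 114.0429 + 1.00728z)/z. Include triply and quadruply charged ions, because the remnant brings an extra amine. Believe a hit when the precursor is accurate, the fragments exclude adjacent candidates, and the ATP-free sample lacks it.

Blank standards mean the preparation needs attention. Good standards with a blank adaptor still leave hydrolysis possible, so consider 3 hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. Benchmark that against trypsin on the E2s, as it is unvalidated for diglycine. Scattered sites, awkward peptides, extra modifications or a different linkage could also explain a blank. Losses may be large, so signal strength will not tell you occupancy.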